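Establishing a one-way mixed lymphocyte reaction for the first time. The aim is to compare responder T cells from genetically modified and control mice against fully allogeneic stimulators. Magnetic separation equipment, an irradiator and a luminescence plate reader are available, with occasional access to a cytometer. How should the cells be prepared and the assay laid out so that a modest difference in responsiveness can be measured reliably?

Use purified responder T cells against irradiated, T-depleted allogeneic splenocytes, and compare them across a stimulator titration, since modest differences disappear at saturation. For B6 responders, BALB/c stimulators work well. I would make dye dilution the main readout and book the cytometer for setup and day four.

Isolate responders from age- and sex-matched littermates by negative selection. Check CD3 purity, CD4:CD8 ratio and CD44/CD62L, and purify naive subsets if the genotypes differ. Include NK1.1 for B6 responders, since immature NK cells lacking CD49b can escape pan-T kits and some modified lines have more of them. If carryover differs, consider adding anti-NK1.1 to both depletions, which also removes NKT cells, and recheck purity. Label with 2 to 5 µM CellTrace Violet. Prepare one stimulator pool per experiment, deplete T cells with CD90.2 beads because irradiated T cells still release cytokines, then give 20 to 25 Gy and wash.

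Plate 100,000 responder T cells, correcting for CD3 purity, with 50,000, 100,000, 200,000 or 400,000 stimulators in round-bottom 96-well plates. Use 200 µL RPMI with 10% FBS, glutamine, HEPES and 50 µM 2-mercaptoethanol, which mouse T cells need. Run triplicates with both genotypes on each plate and PBS in the outer wells. Include each population alone, syngeneic stimulators for background, and anti-CD3/CD28 as a positive control.

Pilot with control cells on days three, four and five, and pick conditions where the response is still rising. If it is weak, use LPS-matured bone marrow dendritic cells at about one per ten responders. High syngeneic background often calls for another serum lot. At harvest, use counting beads to measure live, divided, NK1.1-negative CD4 and CD8 cells, excluding H-2Kd-positive stimulators, which otherwise resemble divided responders. Stained, fixed samples can wait a couple of days for the cytometer.

If access falls through, an ATP assay such as CellTiter-Glo in white plates is a reasonable substitute. Subtract matched stimulator-only wells, and confirm by flow, since ATP also reflects cell size, metabolism and any NK cells growing alongside the T cells. Save supernatant first for IFN-gamma.

Start with about six mice per genotype across three experiments, adjusting for the variability in your pilot. Average the triplicates and compare the titration curves with mouse as the replicate and experiment as a blocking factor.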